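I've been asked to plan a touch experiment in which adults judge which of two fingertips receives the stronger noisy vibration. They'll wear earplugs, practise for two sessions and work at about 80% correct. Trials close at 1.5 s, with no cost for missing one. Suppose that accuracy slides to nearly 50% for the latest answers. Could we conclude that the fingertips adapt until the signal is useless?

These people will meet the same time limit hundreds of times, so they can learn when it comes. A limit that can be anticipated may change the decisions made inside it, probably because people accept weaker grounds for answering as it approaches.

Here, the latest answers could rest on almost no net evidence while the skin works perfectly well. If I assumed that the window merely removes slow trials, I'd expect accuracy to level off above chance, and blame the shortfall on adaptation.

In visual motion tasks, even an unpenalized window can bring accuracy gradually down to roughly chance, with very few omissions, and for easy stimuli too. Labs disagree about this, and for touch it's only a suspicion, but it means that the decline wouldn't establish adaptation.

To check, I'll count omissions by person and condition, fit single-trial accuracy against response time with a two-segment logistic curve, and get a group confidence interval at 1.5 s. A steep fall, an endpoint near 50% and rare misses would together make urgency a serious candidate. Then I'll compare diffusion models with fixed and falling evidence requirements, letting evidence quality vary between trials in both, and see which reproduces the omissions and the late accuracy.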